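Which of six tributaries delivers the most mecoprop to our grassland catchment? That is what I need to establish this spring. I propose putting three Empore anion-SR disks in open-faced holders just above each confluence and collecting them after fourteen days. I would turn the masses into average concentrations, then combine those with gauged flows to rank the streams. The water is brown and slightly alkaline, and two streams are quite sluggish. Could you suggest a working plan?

Leaving bare disks out for a fortnight assumes that they stay sound and keep accumulating steadily, and neither is assured. They can begin weakening after roughly a week in river water, which hampers processing even when the extracts are satisfactory. Support for this is anecdotal, from tank conditions, and the cause is unknown, so don't count on your sluggish streams being safe. Bare disks can also approach equilibrium sooner and give more variable results, which could scramble your ranking.

1. Condition the disks and cover every one with a 0.2 µm polyethersulphone membrane. This is the main change. It is inexpensive, retains hardly any mecoprop and produces no noticeable lag.
2. Deploy at all six sites together and replace the samplers every six days. Covered samplers last about two weeks, but in mild, briskly moving water mecoprop can get halfway to equilibrium in about six days. That is the usual limit for treating uptake as linear, although it stays close for about ten.
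3. Dry, elute and analyse the disks. Calculate average concentration as blank-corrected mass divided by the product of exposure time and a covered-disk sampling rate suited to your conditions.
4. Multiply by each stream's total discharge over the period to approximate its load, and sum across periods.

If you want bare disks for faster uptake, check them first. Expose bare and covered disks from one lot side by side in your streams, and inspect, dry and elute a few of each on days 4, 7 and 14. If only bare ones weaken, cover them or collect earlier, starting with presence-or-absence screening over one to four days, which has yet to be validated in streams. If both weaken, shorten the exposure and examine your conditioning and disk lot. If neither does, bare disks are reasonable for as long as uptake stays linear.

Your ranking needs quantities, so use covered disks on the six-day rotation.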